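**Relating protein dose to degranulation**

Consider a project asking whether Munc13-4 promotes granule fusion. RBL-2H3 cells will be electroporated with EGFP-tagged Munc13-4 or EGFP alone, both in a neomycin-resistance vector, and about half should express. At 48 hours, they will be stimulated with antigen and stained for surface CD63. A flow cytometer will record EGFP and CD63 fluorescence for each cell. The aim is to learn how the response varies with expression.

Partial transfection causes trouble when a whole well yields one number, as in a β-hexosaminidase assay. A real effect can then be missed, and electroporated RBL-2H3 cells, including controls, should receive 0.6 mg/ml G418 between 24 and 48 hours. In this project, however, each response comes paired with the same cell's expression level. Non-expressing cells can be separated during analysis, so ordinary gating suffices.

1. Electroporate the two plasmids under matching conditions. Include a mock sample without DNA to define background fluorescence.
2. Grow the cells in normal medium for 48 hours, sensitising them with antigen-specific IgE during the final night.
3. Wash away free IgE. Stimulate one portion of each culture with antigen and leave another in buffer for the same time.
4. Stop the response on ice and detach the cells gently. Stain for CD63 without permeabilising, using a fluorophore distinct from EGFP, and add a viability dye.
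5. Acquire all samples with the same settings, using single-colour controls for compensation. Gate on live, single cells.
6. Set the EGFP-negative boundary with the mock sample. Divide the positive cells into low, middle and high expression bins, collecting enough events in each.
7. Within each bin, subtract the median CD63 signal of unstimulated cells from that of stimulated cells.
8. Plot this response against EGFP intensity for both plasmids, and repeat with independent electroporations.

A response that climbs with the fusion protein but stays level with EGFP alone supports a dose-dependent effect of Munc13-4. The negative cells are useful here, since they provide a reference that shared the same pulse, medium and antigen. The dim cells supply the lower end of the curve. Leave G418 out, keep the full range of expression, and compare the gated populations.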